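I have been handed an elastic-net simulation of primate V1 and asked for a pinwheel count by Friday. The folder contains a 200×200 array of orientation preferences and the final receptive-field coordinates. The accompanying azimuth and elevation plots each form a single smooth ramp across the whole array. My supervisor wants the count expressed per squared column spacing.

These arrays arise as each unit acquires both a visual position and an orientation during training. If positions end up ordered only locally, as in topographic ICA, domains on the array may vanish in visual space, and I would have to test clustering at the receptive-field centers. Here the two unbroken ramps show global retinotopy, so my array is a fair substitute for cortex. I will count pinwheels on it as usual, take column spacing from the Fourier peak, and report count times spacing squared over area.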